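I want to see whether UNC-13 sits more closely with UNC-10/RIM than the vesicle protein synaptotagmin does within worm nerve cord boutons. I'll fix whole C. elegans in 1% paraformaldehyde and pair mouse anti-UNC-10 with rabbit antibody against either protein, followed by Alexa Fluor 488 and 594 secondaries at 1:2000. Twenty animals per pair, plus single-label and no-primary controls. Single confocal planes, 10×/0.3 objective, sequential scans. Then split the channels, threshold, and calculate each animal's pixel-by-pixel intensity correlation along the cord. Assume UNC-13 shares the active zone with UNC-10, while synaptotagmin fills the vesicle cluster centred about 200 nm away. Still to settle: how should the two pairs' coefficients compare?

The coefficients depend on how much of the 200 nm offset survives optical blurring. A 0.3 NA objective resolves roughly 1 µm laterally, with an optical section of around 10 µm or more. The active zone and its vesicle cluster therefore merge into nearly the same spot.

As a rough estimate, two Gaussian spots with a standard deviation of 0.4 µm, displaced by 0.2 µm, retain about 94% of the correlation of perfectly aligned spots. Offsets along the optical axis, coarse pixels and overlapping boutons reduce the difference further. Both pairs will mainly report where the boutons are.

Differences in brightness and background between the two rabbit antibodies, together with thresholding, could easily shift the coefficient by more than those few percent, in either direction. Single-label and no-primary controls do not correct this.

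Both pairs should therefore give similarly high coefficients if staining is good, and any small advantage for UNC-13 could not be attributed to closer association. A 1.4 NA oil objective with roughly 70 nm pixels and bead-based chromatic correction would allow distances between punctum centres to be measured. STED, localisation microscopy or immunoelectron microscopy would separate the compartments more convincingly.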